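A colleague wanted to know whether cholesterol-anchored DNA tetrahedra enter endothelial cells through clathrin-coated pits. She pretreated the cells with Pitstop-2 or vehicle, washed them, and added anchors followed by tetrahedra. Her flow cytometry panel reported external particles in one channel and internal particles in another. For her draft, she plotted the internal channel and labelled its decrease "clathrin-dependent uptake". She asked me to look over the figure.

Most people would start with that plot, but it may overstate the block. Inhibitor pretreatment can reduce attachment too, even through cholesterol anchors, so she should expect both channels to drop. I suggested subtracting background and dividing each channel by its own vehicle value. An internal ratio well below the surface ratio suggests impaired entry, whereas similar ratios could simply mean fewer tetrahedra attached. Evidence for this binding loss is narrow, so she should check it with a 4 °C binding assay before crediting clathrin.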